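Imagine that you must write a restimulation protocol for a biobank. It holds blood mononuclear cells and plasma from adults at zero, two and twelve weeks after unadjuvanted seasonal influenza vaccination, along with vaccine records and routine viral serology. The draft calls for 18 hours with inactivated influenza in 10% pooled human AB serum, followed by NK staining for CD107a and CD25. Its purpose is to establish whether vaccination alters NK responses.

**1. Why could the draft overlook a real change in the cells, and what should it measure?**

With pooled adult serum present, influenza induces both markers at week zero, and later visits look much the same. Keep one serum lot, but add monensin and brefeldin A at 15 hours and stain for IFN-γ. Compare background-corrected group values at weeks zero and two, by cytomegalovirus status. Seronegative donors account for most of the rise, which subsides by week twelve.

**2. How should the protocol test whether antibodies changed?**

It should hold the cells constant and vary the plasma. Incubate baseline cells with week-zero or week-two plasma and split antigen for six hours, then measure CD107a. Sort results by vaccine type, because intramuscular vaccine can produce an increase, whereas none is expected from intranasal vaccine.

**3. What should precede thawing the whole collection?**

Laboratories report mixed results, so pilot both assays on several donors. Include protein G-depleted serum, with IgG removal confirmed by anti-influenza ELISA. If depletion cuts CD107a and CD25 but leaves IFN-γ intact, and week-two plasma changes CD107a, release the remaining vials.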